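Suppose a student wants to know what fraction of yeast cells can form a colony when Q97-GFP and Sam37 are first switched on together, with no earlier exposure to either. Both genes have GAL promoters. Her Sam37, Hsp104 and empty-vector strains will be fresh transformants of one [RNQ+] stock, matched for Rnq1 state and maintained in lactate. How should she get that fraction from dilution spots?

The natural first move is to spot the lactate cultures straight onto galactose and glucose and divide the colony counts. Here that is correct, as follows from how the colonies arise.

1. Grow the strains at 30°C in selective medium with 0.67% yeast nitrogen base and 2% lactate, and bring them to the same density. Let N be the number of colony-forming cells per milliliter.
2. Prepare tenfold dilutions and spot a volume v, in milliliters, on each medium. At dilution d, where d = 0.01 means a hundredfold dilution, a spot receives about Nvd such cells.
3. On glucose, both genes are repressed. A countable spot at dilution d₁ therefore gives C₁ ≈ Nvd₁ colonies.
4. On galactose, each cell meets induction for the first time. If a fraction f goes on to form colonies, a countable spot at dilution d₂ gives C₂ ≈ fNvd₂.
5. Divide the two expressions. N and v cancel, leaving f ≈ (C₂/d₂)/(C₁/d₁).
6. Calculate f for each strain. The empty vector supplies the background, and the excess over that value is the gain associated with the suppressor.

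Direct spotting causes trouble when the aim is to discover co-induced suppressors by looking for uniform growth. Even Hsp104 gives scattered colonies by this route, so such screens use an overnight galactose preculture. This student, however, is asking about cells with no earlier exposure. Preculture would change step 4, since the plated population would already have spent a night expressing both proteins, and f would no longer describe the original cells. Her strains also begin in the same Rnq1 state, which makes their comparison fair.

Separate colonies are exactly what her calculation needs. She should spot directly from lactate and report f for Sam37 beside the values for Hsp104 and empty vector.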